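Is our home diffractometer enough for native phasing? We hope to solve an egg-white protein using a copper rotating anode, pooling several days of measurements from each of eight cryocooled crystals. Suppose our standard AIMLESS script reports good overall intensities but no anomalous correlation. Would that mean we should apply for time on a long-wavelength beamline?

Not yet, because merging can erase a signal that you did measure. For lightly dosed Ric-8A crystals at 1.77 Å, essentially default AIMLESS leaves almost no sulfurs findable, whereas phenix.scale_and_merge lets a search find about nine in ten. Whether a copper source and your protein benefit likewise is unproven, but this is the first thing to try. Give that program all eight unmerged sets, even the weakest, then recheck the anomalous correlation and run SHELXD. Phase at home if density modification confirms the sites, and apply for beamtime if the signal stays weak.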